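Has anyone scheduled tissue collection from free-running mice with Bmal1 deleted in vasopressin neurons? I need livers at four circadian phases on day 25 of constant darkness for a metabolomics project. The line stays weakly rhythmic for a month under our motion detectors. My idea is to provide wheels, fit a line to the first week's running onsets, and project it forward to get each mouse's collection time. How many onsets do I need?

Wheel rhythms in this line mostly disappear after around 10–20 days of darkness, even though home-cage rhythms usually linger. Your projection could therefore assign phases to mice that no longer run rhythmically. Stay with motion detectors and no wheels. Run chi-square periodograms per mouse on days 1–10 and 15–24, and assign phase from recent cycles only when the late window is rhythmic. Report how many fail, without assuming their clocks have stopped. Experience varies between labs, so check spare animals for four weeks under each setup before committing tissue.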